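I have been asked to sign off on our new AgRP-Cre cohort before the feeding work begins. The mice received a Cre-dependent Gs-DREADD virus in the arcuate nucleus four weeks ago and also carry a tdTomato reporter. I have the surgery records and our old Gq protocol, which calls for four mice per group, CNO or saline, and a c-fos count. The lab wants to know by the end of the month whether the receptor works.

A quick c-fos count could make me condemn a working receptor. In AgRP neurons, Gs can phosphorylate CREB and drive days of feeding without detectably inducing c-fos. Gq gives the reverse staining pattern, so neither our old marker nor its sample size carries over.

My primary endpoint will be the percentage of tdTomato cells positive for phosphorylated CREB (pCREB) in each mouse. I will give CNO at 1 mg/kg intraperitoneally and perfuse two hours later, using fed mice early in the light phase because fasting raises pCREB. I need saline-treated receptor mice, CNO-treated reporter-only mice, and a group fasted for 20 hours to prove the stain works. I will also immunostain the receptor's tag.

A pilot will give me the pCREB difference, Δ, and the between-mouse standard deviation, σ. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05.

The evidence for this pattern is thin, so I will check c-fos alongside a Gq control, but I will exclude no mouse for lacking it.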